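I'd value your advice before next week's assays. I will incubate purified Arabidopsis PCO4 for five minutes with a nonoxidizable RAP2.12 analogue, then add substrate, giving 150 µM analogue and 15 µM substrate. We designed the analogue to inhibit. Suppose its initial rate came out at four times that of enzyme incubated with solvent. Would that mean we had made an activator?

That result alone wouldn't show it. Such mimics give severalfold gains after preincubation, yet little or none when supplied with substrate, probably owing to addition order. Your solvent control might also be losing activity while it waits.

Run both orders together, each against its own solvent control, and assay newly diluted enzyme immediately, with and without analogue. If the preincubated sample beats both fresh samples and the held control, pursue activation. If it only nears fresh enzyme while the held control sinks, protection suffices, and you should repair the holding conditions.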